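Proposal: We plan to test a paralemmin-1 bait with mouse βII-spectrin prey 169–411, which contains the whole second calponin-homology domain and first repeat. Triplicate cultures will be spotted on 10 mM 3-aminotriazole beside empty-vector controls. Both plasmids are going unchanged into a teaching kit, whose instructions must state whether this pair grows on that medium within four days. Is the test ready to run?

Review: A prey cut at a domain boundary can keep a segment that dampens binding. This one retains the first helix of that second domain, which probably masks the paralemmin-1 site. That misleads when someone takes poor growth as evidence of what other spectrin fragments could do.

Your question, however, concerns these exact plasmids on this exact medium. Any suppression will also operate in the students' hands, so it belongs in the answer. A further-trimmed prey would describe something that the kit does not contain. Run the triplicates and controls as proposed, read them on day four, and write the observed growth into the instructions.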